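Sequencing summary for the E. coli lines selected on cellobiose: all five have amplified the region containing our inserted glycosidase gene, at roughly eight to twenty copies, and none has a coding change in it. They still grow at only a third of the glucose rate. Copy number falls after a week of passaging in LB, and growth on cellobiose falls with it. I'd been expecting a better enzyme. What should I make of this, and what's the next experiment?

Your lines have solved the problem by making more enzyme, which is the usual first response to selection on a weak activity. Duplications arise far more often than useful point mutations, then expand readily by recombination. They are also costly and unstable, so losing copies and growth together in LB is good evidence that dosage drives the improvement. A better enzyme may still come, but one improved copy among twenty gives little advantage and is easily lost.

Next I'd test whether dosage is sufficient and still limiting. Put the gene alone under a titratable promoter in the ancestor, and measure growth on cellobiose and glucose across five or six induction levels, alongside an empty vector and the evolved lines. Assay cellobiose hydrolysis in lysates too, since chromogenic substrates can rank activities differently.

If growth keeps rising with activity, the enzyme is limiting and worth evolving. If activity rises but growth plateaus near a third of the glucose rate, suspect access to substrate, and try a cellobiose permease or better export, depending on where your enzyme sits. If glucose growth also falls, expression is burdensome, so check for insoluble protein. If matching the evolved activity doesn't match their growth, look at neighbouring amplified genes and mutations elsewhere, particularly in chb and asc.

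To get a better enzyme, I'd make an error-prone PCR library with one to three mutations per gene and select it at single copy, with modest expression, in a recA mutant to suppress amplification. Move the winning coding sequences into a clean background before believing them. Continued passaging is less work and better if the evolutionary route itself interests you, but may take many hundreds of generations.

Before any of that, recheck the reads for low-frequency variants, including in the promoter. A change in one of twenty copies appears in only 5% of reads, and consensus calling would miss it. Grow cultures for stocks and DNA on cellobiose to preserve the arrays.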